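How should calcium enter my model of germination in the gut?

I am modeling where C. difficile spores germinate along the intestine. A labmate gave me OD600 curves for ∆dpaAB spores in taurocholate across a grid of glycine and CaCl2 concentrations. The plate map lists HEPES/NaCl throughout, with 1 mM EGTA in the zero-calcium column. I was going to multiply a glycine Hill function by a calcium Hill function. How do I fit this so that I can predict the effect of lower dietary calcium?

Grids like yours arise when someone adds a chelator to make sure that zero really means zero. That column then lacks two things: the co-germinant signal, which acts at tenths of a millimolar and above, and the low-micromolar calcium that germination seems to need at all. Anchoring your fit there would make calcium signaling look obligatory and could exaggerate the dietary effect.

Before fitting, have that column repeated in ordinary buffer with no added calcium, chelator or resin treatment. Include 0.2% taurocholate with 50 mM glycine. Expect only about a 10–15% OD drop in an hour, so use ∆cspC spores to account for settling. If those wells germinate, your model needs a glycine response that persists without added calcium.

Treat depletion as a separate dataset. Request 0–50 µM EGTA, closely spaced between 2 and 10 µM. At the lowest strongly inhibitory dose, compare untreated wells, EGTA, equimolar CaCl2, and both. Rescue without stimulation by calcium alone supports a separate trace term. Its interpretation as a cofactor remains tentative, and concentrations fitted in buffer may not transfer to the gut.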